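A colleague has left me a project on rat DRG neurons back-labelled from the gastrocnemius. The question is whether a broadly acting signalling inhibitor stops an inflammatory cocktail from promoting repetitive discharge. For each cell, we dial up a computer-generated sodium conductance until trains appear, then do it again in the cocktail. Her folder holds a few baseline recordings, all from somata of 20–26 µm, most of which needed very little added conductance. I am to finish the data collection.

What stands out is how little conductance her cells needed before any cocktail arrived. These small neurons are already almost repetitive, so the threshold has hardly anywhere to go. Even a perfect inhibitor would probably look like vehicle. Muscle afferents with larger somata start further away and should lose nearly half their threshold, against perhaps a tenth in small ones.

So I am changing the entry rule before anything else. I want labelled neurons wider than 30 µm that fire transiently at baseline and switch to trains when I add conductance. Some will destabilise the clamp before switching, and I must budget for that. Her cells will remain a separate set.

At the rig, temperature and the NaV1.3-like channel model stay the same throughout. I bring each cell to −65 mV, and correct it again once the cocktail depolarises it. I bracket rheobase to 50 pA using two-second pulses, and recheck it whenever I turn the conductance up. The endpoint is at least four spikes at rheobase, because two or three can come and go in a transient cell. Ramps or a fixed strong pulse would answer another question. That minimum conductance over capacitance is g*.

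The same cell then goes through this during the cocktail. Trains with nothing added count as zero, and I keep those cells. That makes logarithms unusable, so I subtract the second g* from the first and compare this Δ across treatments, allowing for starting value.

The size effect is not widely replicated, so I need a vehicle pilot for Δ and SD, plus cocktail-free recordings for drift. I will judge response by g*, even if rheobase and input resistance hold still. Group size follows from 16 × (SD/(fΔ))², giving 80% power at the 5% level. With provisional values of 0.14 and 0.09 nS/pF for Δ and SD, detecting a blocked fraction f of 0.6 takes about 19 cells each.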